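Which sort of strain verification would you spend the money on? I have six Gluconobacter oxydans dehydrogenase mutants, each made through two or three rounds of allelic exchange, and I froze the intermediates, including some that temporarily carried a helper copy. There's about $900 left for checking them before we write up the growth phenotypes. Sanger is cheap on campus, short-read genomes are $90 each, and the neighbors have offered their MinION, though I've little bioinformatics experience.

I'd buy short-read genomes for all six mutants and your lab's parent, which comes to $630. Sanger confirms junctions, but misses the secondary mutations that could explain a growth phenotype.

1. Extract DNA from the stocks used for the growth experiments, and request paired 150 base reads at 50-fold coverage or more.
2. Run breseq against the matching reference, including its native plasmids. It produces a readable report, and the provider may run it for you. Discount differences shared with the parent.
3. Include the exchange vector and helper sequences as extra references. Check that their backbones are absent and that each deleted region has no unique coverage, since a retained helper copy could mask a phenotype.
4. Spend about $100 on PCR and Sanger across the edits, using primers outside the homology arms, and keep the rest for surprises.

Leave the intermediates frozen unless a suspicious variant appears. Sanger sequencing that site in them will then show when it arose and where to rebuild from. It may be incidental even if construction needed a helper, so first express the intact gene in the mutant, where poorer growth would suggest a suppressor. Also disrupt that gene alone in the parent to see whether it reproduces your phenotype, and report the full genotype either way.

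The MinION is worth borrowing if the short reads suggest a rearrangement or an insertion sequence you can't place, but otherwise adds consumable costs and learning time.

For the paper, also complement the mutants behind your main claims, because restoring growth is the best evidence that the deletion caused the phenotype.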